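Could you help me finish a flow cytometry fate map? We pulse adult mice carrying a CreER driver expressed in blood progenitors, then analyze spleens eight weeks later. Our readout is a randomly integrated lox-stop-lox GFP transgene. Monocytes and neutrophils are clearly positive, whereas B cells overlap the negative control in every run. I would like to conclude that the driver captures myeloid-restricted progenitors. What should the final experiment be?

Find out whether a recombined B cell can turn green in this line. Transgenes can be poorly expressed in particular lineages, which would make progenitors with mixed output look restricted in every run.

1. Cross the GFP line to an established B cell driver, such as Cd19-Cre, and use your usual staining and gates. If B cells stay dark, your present negative is uninformative.
2. Repeat your pulse with a reporter at another locus that works in B cells, such as Rosa26-tdTomato. Keep the driver, tamoxifen dose and chase identical.
3. For both reporters, calculate the labeled fraction within each lineage and each lineage's share of all labeled cells. Exclude doublets, and include uninduced controls.

If labeled B cells appear only with the second reporter, the first probably missed them. Check shortly after a pulse that the driver does not tag B cells directly. If both reporters can display B cells and neither does after your induction, restricted output becomes credible. Meanwhile, say that GFP was detected in myeloid cells and that other lineages may also have been tagged.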